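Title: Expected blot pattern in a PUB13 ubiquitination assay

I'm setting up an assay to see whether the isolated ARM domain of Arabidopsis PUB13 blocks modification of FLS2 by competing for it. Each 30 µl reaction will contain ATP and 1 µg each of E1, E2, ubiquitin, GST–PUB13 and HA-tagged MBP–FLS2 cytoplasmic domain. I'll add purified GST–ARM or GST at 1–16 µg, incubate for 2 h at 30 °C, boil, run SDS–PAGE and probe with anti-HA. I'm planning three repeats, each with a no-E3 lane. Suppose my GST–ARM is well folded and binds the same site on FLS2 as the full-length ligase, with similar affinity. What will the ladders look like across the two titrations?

Each reaction holds roughly 0.3 µM ligase and 0.4 µM FLS2, while GST–ARM spans about 0.5–8 µM. At similar affinity, this 1.5- to 25-fold excess should compete effectively, unless binding is so weak that most FLS2 remains free.

Added protein could also inhibit the whole reaction. However, ARM lacks the E2-binding U-box, and 0.5 mg/ml is too little for appreciable crowding. It might divert some of the roughly 4 µM ubiquitin, but without being recruited to the ligase it should be a poor acceptor. Salt and glutathione arriving with the stocks could disturb the ubiquitin thioesters, although matched buffer makes this common to both titrations. The GST tag could pair with GST–PUB13, but preformed dimers exchange slowly, and free GST tests this at an even greater molar excess.

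The GST–ARM lanes should therefore show a progressively fainter, shorter ladder, modestly reduced at 1–2 µg and approaching the no-E3 pattern at 8–16 µg, with unmodified MBP–FLS2 persisting near 85 kDa. The GST ladders should stay roughly constant. This is the pattern expected from competition, and unchanged PUB13 autoubiquitination on a parallel blot would confirm that the enzymes remain active.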